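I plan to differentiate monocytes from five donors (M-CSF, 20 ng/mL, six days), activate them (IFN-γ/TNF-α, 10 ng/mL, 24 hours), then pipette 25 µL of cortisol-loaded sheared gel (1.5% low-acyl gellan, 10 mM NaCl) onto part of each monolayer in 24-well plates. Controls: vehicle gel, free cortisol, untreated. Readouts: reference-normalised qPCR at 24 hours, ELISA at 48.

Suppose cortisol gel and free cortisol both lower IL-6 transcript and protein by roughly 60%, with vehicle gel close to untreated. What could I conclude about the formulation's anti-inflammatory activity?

Let's list what the macrophages meet besides cortisol. The gel sits on some cells, and pipetting could dislodge others. Could we simply have fewer living cells? We would need to lose roughly 60% to explain the protein result, yet this small deposit is about 98.5% water and covers only part of the monolayer. Vehicle gel imposes the same contact and leaves IL-6 near untreated levels. Reference-normalised transcript also falls, which cell loss alone wouldn't produce.

Next we have the ingredients. Gellan binds some calcium and may carry endotoxin, while 10 mM NaCl is hypotonic. But 25 µL in roughly 500 µL dilutes the medium by only about 5%, and the vehicle result argues against a meaningful ingredient effect.

Could gellan trap IL-6 before the ELISA? That would also lower the vehicle reading, and it wouldn't explain the transcript.

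We can conclude that the formulation delivers active cortisol and suppresses IL-6 in these activated macrophages about as much as free cortisol at the tested dose, with little effect from the carrier. That supports anti-inflammatory activity in vitro over 24–48 hours. Equal potency or sustained delivery would need dose-response or release measurements.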